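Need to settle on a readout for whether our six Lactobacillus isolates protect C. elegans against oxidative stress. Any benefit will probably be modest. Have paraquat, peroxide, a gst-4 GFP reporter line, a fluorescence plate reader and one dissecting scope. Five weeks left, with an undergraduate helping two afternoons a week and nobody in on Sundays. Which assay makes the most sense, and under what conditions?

I'd use paraquat survival on agar, scored under the dissecting scope. It measures protection directly, and deaths spread over several days give a modest benefit room to show. The gst-4 reporter is ambiguous alone, because lower GFP could mean either less stress or weaker defences.

These are the conditions I'd start with:

- Grow synchronised N2 on OP50 to L4 at 20°C, since larvae often develop poorly on lactobacilli alone.
- From Friday to Monday, feed each isolate mixed 1:1 with OP50 at matched total density, alongside OP50 alone. Wash off the MRS first. Use 50 µM FUdR throughout to prevent progeny and internal hatching.
- On Monday, rinse the worms and move them to fresh paraquat plates with killed OP50, so differences in the lawn can't alter exposure.
- Pilot 10, 25 and 50 mM, choosing a dose that gives median survival of two to three days.
- Use three coded plates of 25 worms per group. Score daily by touch, censor worms that crawl off, and finish on Friday or Saturday.

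That is 525 worms and roughly two hours of scoring a day. Keep one scorer, and have the undergraduate prepare and code plates. Use week one for the pilot, weeks two to four for three independent runs, and week five to confirm the best two isolates with more worms and without FUdR, which can itself alter stress resistance. Compare each isolate with OP50 in a Cox model stratified by run, correcting for six comparisons. Pale, thin worms would suggest that any protection reflects dietary restriction.

If daily scoring proves unworkable, switch to peroxide in liquid, piloting 1 to 10 mM for about half survival at four to six hours. It fits into one day, but is more variable and needs thorough washing because bacterial catalase destroys peroxide. Save gst-4 for asking whether your winners activate SKN-1, using equal worm numbers per well and N2 to subtract autofluorescence.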